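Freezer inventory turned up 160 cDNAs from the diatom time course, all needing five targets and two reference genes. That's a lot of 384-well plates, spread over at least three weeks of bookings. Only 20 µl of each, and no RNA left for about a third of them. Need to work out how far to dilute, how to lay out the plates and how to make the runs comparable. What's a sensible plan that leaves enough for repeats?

I'd run one gene per plate, with all 160 samples in duplicate. That's seven plates, and each gene's comparisons stay within one run. Use the 64 spare wells for a pooled dilution series, no-template controls, available no-RT controls and three calibrator cDNAs to link any repeats.

First pool 1 µl from each sample that still has RNA, and test efficiencies and dilutions. Aim for 1:10, or 1:5 if your weakest target comes up beyond about cycle 30. At 2 µl per 10 µl reaction, you'll use roughly 35 µl including losses, so even 1:5 covers a full repeat.

Dilute in 10 mM Tris, 0.1 mM EDTA, and freeze working and reserve portions in well-sealed, low-bind 96-well plates. Keep one master mix lot, single-use calibrator aliquots and a fixed threshold per gene.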